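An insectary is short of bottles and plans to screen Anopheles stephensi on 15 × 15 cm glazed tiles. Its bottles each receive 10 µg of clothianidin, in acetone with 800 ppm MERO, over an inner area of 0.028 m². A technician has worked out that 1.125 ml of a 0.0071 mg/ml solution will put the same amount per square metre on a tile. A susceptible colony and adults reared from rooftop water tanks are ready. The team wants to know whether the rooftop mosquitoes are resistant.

The MERO in the recipe is the detail that matters. Insecticides that need this adjuvant can be about 10 to 200 times less potent on tiles than in bottles.

**1. Will the technician's solution give a fair test?**

No. It correctly reproduces the bottle's 0.357 mg/m², and matching by area works roughly for insecticides in plain acetone. With this recipe, however, nearly all susceptible mosquitoes may survive, so the rooftop population would look resistant whether it was or not. Why tiles weaken these mixtures is unresolved.

**2. How should the team find the right dose?**

Settle the adjuvant first, because clothianidin depends far more on MERO concentration on tiles than in bottles. Start at 2000 ppm in acetone, confirm that mosquitoes tolerate MERO-only tiles, and use that diluent throughout. Extra MERO alone will not rescue the bottle dose.

Next, expose the susceptible colony to fivefold dilutions from 500 to about 0.006 mg/m². Surface dose is concentration × volume ÷ area, which here is 50 times the concentration in mg/ml. Dry for one hour, expose for 30 minutes and score at 24 hours. Expect half to die somewhere near 1 mg/m², although the evidence for that figure is narrow and the team's own curve must decide.

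Add doses around the transition and confirm that mortality levels off near 100% on independently coated batches. Estimate the dose killing 99.9% and double it to obtain a provisional discriminating dose. Divide by 50 for the coating concentration, then keep MERO, volume and timings fixed.

**3. When would rooftop survivors indicate resistance?**

They suggest resistance when susceptible controls tested alongside them die. If the controls survive, suspect the assay, and use topical application to separate poor delivery from resistance. Run standard bottles too, with their own susceptible controls, and base formal reports on those, since no tile discriminating dose is validated.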